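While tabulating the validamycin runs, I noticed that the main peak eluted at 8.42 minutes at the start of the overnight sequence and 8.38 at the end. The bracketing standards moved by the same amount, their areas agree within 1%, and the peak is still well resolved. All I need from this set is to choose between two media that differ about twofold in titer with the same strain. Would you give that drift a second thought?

No. A shift of 0.04 minutes is about 0.5%, which is ordinary for an overnight sequence and usually reflects a small change in column temperature or mobile phase. The standards moved with the samples, so the peak assignment holds, and their areas agree within 1%, which is tiny beside a twofold difference in titer.

Finish the table using the bracketing standards and choose the medium with the higher titer. There is no need to correct or rerun anything.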